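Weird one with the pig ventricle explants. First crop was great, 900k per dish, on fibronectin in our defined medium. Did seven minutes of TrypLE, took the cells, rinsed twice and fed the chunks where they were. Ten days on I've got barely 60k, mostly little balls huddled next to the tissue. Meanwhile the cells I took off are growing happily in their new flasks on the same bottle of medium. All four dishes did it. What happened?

Most likely the TrypLE stripped your fibronectin along with the cells. Seven minutes can be enough, and rinsing won't repair the surface. Defined medium usually has no attachment proteins to replace it, so new cells leave the tissue and have nothing to spread on. Your happy flasks clear the medium, and all four dishes failing points to the harvest.

Recoat around the chunks. Cover the dish and tissue with 10 µg/mL fibronectin in PBS, about 5 mL per 100 mm dish, for 30 minutes at 37°C, then replace it with medium. Or simply add 10 µg/mL to the medium. Look for spreading over the next few days.

If that fails, move the chunks to fresh dishes coated with fibronectin at about 10 µg/mL for an hour at 37°C. Use barely enough medium to cover them until they grip, and expect outgrowth within a week.

For a quick check before recoating, pipette some balls onto fresh coating, and seed a few flask cells onto a bare patch of an old dish. If the balls spread overnight and the flask cells stay round, it's the surface. Cardiac outgrowth readily forms spheres when it can't attach, so don't bin them.

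If the balls don't spread either, do a live/dead stain on them and one chunk. Enzyme injury or a depleted explant is the next suspect, and if transferred chunks give nothing in ten days, I'd expand the first crop and start fresh tissue.

Next time, stop the TrypLE as soon as the outgrowth lifts, ideally in three or four minutes, and reapply fibronectin after every harvest, however brief.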